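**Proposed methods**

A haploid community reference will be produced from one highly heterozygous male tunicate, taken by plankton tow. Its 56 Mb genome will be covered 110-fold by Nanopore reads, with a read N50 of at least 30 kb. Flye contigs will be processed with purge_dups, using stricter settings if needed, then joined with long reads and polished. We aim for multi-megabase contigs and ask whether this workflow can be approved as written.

**Colleague's review**

I would ask for one amendment. The workflow lets a mixture through the construction stage and tries to separate it only afterwards. Alternative versions of a sequence create branch points during construction, leaving both redundancy and interruptions. Subtraction can reduce the first but does nothing for the second.

This male's two chromosome sets are that mixture. Stricter purging risks deleting real genes, and the joining step would inherit breaks that might have been avoided. The community could receive a more fragmented reference than these data allow.

Please specify that, if the first purge is insufficient, its haplotigs will be used to select reads for removal. Reads should be placed by LAST and last-split on the unpurged assembly, those assigned to haplotigs discarded, and the remainder, including unaligned reads, assembled anew in Flye. The cycle should continue until no haplotigs are detected. Cutoffs need resetting each time, because filtered regions sit near 55-fold and half depth no longer identifies a haplotig.

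A gain is not guaranteed, so report the once-purged draft alongside every round. Exclude rounds with appreciably lower BUSCO completeness, and release, after polishing, whichever offers the best compromise between N50 and duplication, even if later rounds exist.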